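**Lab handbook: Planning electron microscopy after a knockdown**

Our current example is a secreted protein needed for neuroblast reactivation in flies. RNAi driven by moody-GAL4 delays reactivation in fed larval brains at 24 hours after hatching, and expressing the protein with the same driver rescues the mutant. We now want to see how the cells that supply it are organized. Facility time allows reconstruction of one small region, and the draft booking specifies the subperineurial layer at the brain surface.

Both reasons for choosing the surface depend on moody-GAL4 in a day-old brain. There it labels most subperineurial glia but also almost half of neuropil glia, meaning ensheathing glia and astrocytes. The relevant cells could therefore lie well outside the booked region. Complete these steps first.

1. **Cross the driver to UAS-histone-RFP and stain for Repo.** Glial membranes intermingle, whereas nuclei can be counted.
2. **Reproduce the assay's age, food and temperature, and image complete hemispheres.** Expression can shift with conditions, and shallow stacks miss deep glia. Tally the ventral nerve cord separately, because it may differ.
3. **Identify each Repo-positive nucleus before viewing RFP.** This keeps expectations out of the scoring. Use morphology and position: subperineurial glia are superficial, cortex glia sit among neuroblasts and neuronal cell bodies, and neuropil glia line the neuropil.
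4. **Check the totals.** Expect about 95–100 glia per hemisphere, with roughly 18 cortex and 34 neuropil glia. A large shortfall suggests missed cells. These figures and the labeling proportions rest on limited, position-based evidence, so confirm them across several of your own brains.
5. **Calculate two ratios.** Coverage equals labeled nuclei of a subtype divided by all nuclei of that subtype. Specificity equals labeled subperineurial nuclei divided by all labeled nuclei. Both are needed because a driver can cover its target well while reaching many other cells.
6. **List every substantially labeled population as a candidate.** Labeling does not show causation, and additional RNAi lines cannot shorten the list because they share the driver.
7. **Do not let the rescue choose the region.** Secreted proteins can work from an unnatural source. Dilp-2 restores reactivation when supplied through moody-GAL4, although insulin-producing neurons normally make it.
8. **Repeat the knockdown with neuropil glia spared.** Use GAL80 or a narrower driver, verified by the same counts. If the delay persists, the surface booking is justified. If it disappears, test neuropil glia directly before committing the facility time.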